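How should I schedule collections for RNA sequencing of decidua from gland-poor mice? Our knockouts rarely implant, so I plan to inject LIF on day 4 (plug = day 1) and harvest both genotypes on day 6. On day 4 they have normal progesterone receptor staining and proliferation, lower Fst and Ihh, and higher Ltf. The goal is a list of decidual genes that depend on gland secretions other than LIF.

Low Fst and Ihh with high Ltf suggest that your knockouts are underprimed on day 4, despite normal receptor staining. They may become receptive later, so your schedule could leave you with no decidua to sequence.

Repeat the panel on day 5. If it resembles day 4 controls, inject 50 µg LIF intraperitoneally at 09:00 that day. Verify attachment on day 6 by blue dye and COX2, alongside vehicle-treated knockouts. Then sequence day 7 knockouts against day 6 controls to match time since attachment.

Some differences could still reflect poor priming, so add a diapause arm for both genotypes. Ovariectomize on the morning of day 4, give 2 mg progesterone subcutaneously daily from day 5 until harvest, and give 25 ng estradiol subcutaneously plus 50 µg LIF on day 9. Check attachment on day 10 and sample on days 11 and 13. Differences that persist are better candidates for gland dependence.

This timing comes from a single line. If your markers never recover, delaying LIF probably won't help.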